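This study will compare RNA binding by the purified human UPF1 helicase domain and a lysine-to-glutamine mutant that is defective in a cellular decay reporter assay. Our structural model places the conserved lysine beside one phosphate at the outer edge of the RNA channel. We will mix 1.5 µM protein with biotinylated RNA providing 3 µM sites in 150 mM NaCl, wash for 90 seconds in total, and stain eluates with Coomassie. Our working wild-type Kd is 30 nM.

When RNA sites are in excess and far above Kd, capture changes little with affinity. Because the mutant also keeps nearly all its channel contacts, we predict a band similar to wild type or slightly lighter, despite the reporter defect.

**Capture.** We will calculate f = [S − sqrt(S² − 4PR)]/(2P), where P is protein, R is sites and S = P + R + Kd. This gives 98% at our working Kd and 85% after a tenfold weakening.

**Washing.** We will multiply f by exp(−koff × 90 s), assuming no rebinding. We will not presume that moderate salt makes the dissociation rate, koff, large enough to empty the lane.

**Interpretation.** Bands will be normalized to input, and similar values will be reported only as retained binding. A faint band will prompt checks of folding and wash losses. Retained binding will prompt tests of protein partners.

**Verification.** The prediction has limited, qualitative support, and findings elsewhere are mixed. The analyst must therefore obtain association and dissociation rates by biolayer interferometry before comparing affinities.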